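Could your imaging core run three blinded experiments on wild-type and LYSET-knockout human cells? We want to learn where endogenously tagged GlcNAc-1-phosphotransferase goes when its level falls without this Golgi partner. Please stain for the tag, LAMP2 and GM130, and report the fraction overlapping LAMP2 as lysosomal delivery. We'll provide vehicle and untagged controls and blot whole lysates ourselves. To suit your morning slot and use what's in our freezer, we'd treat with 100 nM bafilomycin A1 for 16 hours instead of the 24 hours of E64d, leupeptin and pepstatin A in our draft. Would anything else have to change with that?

What the core would measure is the share of tag fluorescence lying within LAMP2-positive structures after treatment. Calling that lysosomal delivery caused by LYSET loss requires that the tag be detected specifically, that it survive arrival, and that the drug preserving it leave its route unchanged. Untagged cells cover specificity, endogenous tagging avoids overflow from overexpression, and blinding protects the scoring.

Either treatment could help the tag survive, which makes the swap look harmless. But E64d, leupeptin and pepstatin A inhibit the proteases directly, largely leaving acidification intact. Bafilomycin stops the proton pump, which also acidifies endosomes and the Golgi. Over sixteen hours it can disturb Golgi retention, endosomal sorting and delivery to lysosomes, the very steps being asked about.

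The error could run either way. Enzyme bound for lysosomes in the knockout might stall in LAMP2-negative endosomes, giving little overlap despite a normally lysosomal fate. Alternatively, a neutralised Golgi might release enzyme even in wild-type cells, shrinking the difference between genotypes. Swollen LAMP2 compartments and a dispersed GM130 pattern could also change the masks used for scoring. I can't say which effect would dominate in these cells.

Would the planned controls sort this out? Vehicle shows where the enzyme is while degradation continues, so it can't reveal where the destroyed molecules went. A restored band on the lysate blot would support acid-dependent turnover, but would look the same whether the protein accumulated in lysosomes or on the way there. Three experiments would simply reproduce that ambiguity. A shorter bafilomycin exposure might lessen it, at the cost of accumulating less protein, and would still neutralise the route. Prolonged protease inhibition can enlarge lysosomes too, but it interferes much less directly with getting there.

The scheduling gain is small, since a 24-hour treatment started the previous morning fits the same slot. The real saving is a reagent order, and that doesn't justify three experiments with an uncertain meaning. I would order E64d, leupeptin and pepstatin A, keep the draft's 24-hour treatment, and book the imaging for when they arrive.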